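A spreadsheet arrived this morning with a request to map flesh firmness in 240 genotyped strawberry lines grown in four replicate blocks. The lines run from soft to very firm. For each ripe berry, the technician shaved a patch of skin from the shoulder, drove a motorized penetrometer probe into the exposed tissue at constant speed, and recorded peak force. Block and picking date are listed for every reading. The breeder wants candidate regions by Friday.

Before modelling, I should check what these numbers represent. Strawberry firmness can lose genetic signal when it is measured by non-destructive compression of the whole berry, possibly because skin, flesh, size and turgor all feed into one reading. With data like that, I would want trained assessors' separate skin and flesh scores as my main traits.

Here the skin was removed and the probe went into the flesh. This is a destructive measurement of the very tissue I was asked about, and penetrometers are capable of detecting firmness loci. The concern does not apply, so I will use peak force without requesting hand scores.

I will screen for entry errors, fit genotype as fixed with picking date and block as random, and test the random terms by likelihood ratio. After the routine heritability estimate, I will scan the adjusted means, weighted by replication, allowing for kinship, population structure and multiple testing. On Friday the breeder will get any supported regions, labelled as candidates for flesh firmness.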